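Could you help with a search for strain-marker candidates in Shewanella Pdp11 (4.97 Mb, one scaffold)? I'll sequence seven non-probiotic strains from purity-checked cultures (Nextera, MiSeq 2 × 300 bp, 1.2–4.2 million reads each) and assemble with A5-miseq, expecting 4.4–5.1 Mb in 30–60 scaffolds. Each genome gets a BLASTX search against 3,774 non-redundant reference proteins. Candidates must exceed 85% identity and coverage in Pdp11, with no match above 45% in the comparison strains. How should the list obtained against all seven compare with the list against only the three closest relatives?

Your search responds to recognisable coding sequence in an assembly, so a gene lost in a gap would look just like a true absence. Even if Pdp11 had no unique genes, gaps could therefore yield a few candidates. However, 1.2 million 300-base reads give roughly 70-fold raw coverage, and assemblies of 30–60 scaffolds should break mainly at repeats, missing very little single-copy sequence. BLASTX also needs no gene annotation and can detect partial genes. A false candidate would have to escape detection in every comparison strain carrying it, so these should be rare.

Conversely, a shared domain could exceed 45% identity and disqualify a useful marker. That makes the screen conservative, but it cannot reverse the comparison if you apply identical rules throughout.

The list against all seven must be a subset of the list against the closest three, because each extra genome can only remove candidates. I would expect it to be somewhat shorter, since the close relatives should eliminate most shared genes and the other four will remove some patchily distributed ones, such as those on mobile elements. Any candidate appearing only in the seven-strain list signals a processing error. Take the seven-strain list forward, confirming your favourites by read mapping or PCR.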